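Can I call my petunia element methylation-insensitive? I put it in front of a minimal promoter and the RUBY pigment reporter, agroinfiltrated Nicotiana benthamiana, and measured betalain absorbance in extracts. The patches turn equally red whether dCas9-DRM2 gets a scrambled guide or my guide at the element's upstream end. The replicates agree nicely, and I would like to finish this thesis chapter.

Target the human TET1 catalytic domain to the element with dCas9 before concluding anything. Your leaves may already have methylated the reporter, leaving DRM2 nothing to do. The red color could even depend on that methylation.

Add a central guide and one at the other end, and use each alone, as editing seems to have a short reach. Run every guide, including scrambled, with active TET1, dead TET1 and bare dCas9. Keep DRM2, add its dead version, and check that promoter-only and methylation-independent reporters stay flat.

From blank-corrected absorbances within a leaf, compute targeting/scrambled for active TET1 and divide by targeting/scrambled for dead TET1. Test the log against zero over your plants. Enzyme-dependent paling means methylation helps, while deeper red means it represses.

Support for this explanation is limited, and your DRM2 might just be weak. Bisulfite sequencing of scrambled and targeted patches will help distinguish the two. If the reporter is already saturated, try adding methylation in baker's yeast with dCas9-MQ1(Q147L). Yeast has no methylation of its own, but it also lacks plant regulators, so a negative there won't prove insensitivity.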